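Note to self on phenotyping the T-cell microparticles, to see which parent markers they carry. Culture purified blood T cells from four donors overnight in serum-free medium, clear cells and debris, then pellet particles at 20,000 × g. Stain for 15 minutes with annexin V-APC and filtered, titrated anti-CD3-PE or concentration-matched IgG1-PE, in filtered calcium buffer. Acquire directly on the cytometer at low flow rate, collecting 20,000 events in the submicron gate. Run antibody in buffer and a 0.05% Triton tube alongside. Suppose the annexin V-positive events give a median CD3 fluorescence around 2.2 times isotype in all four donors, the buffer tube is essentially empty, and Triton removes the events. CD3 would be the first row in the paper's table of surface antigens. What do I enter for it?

A shift of 2.2 times isotype is dim, so its source matters. Antibody aggregates or calcium precipitates could mimic particles, but the reagents were filtered, the buffer tube is empty and Triton removes the events. Together with annexin V binding, that supports their being membrane vesicles. Serum vesicles are excluded by the medium, and purified cultures make another parent cell unlikely for most events. Free PE in an unwashed sample raises background, but should do so similarly in the matched isotype tube. Coincident particles could inflate intensities, although they would not by themselves explain a preference for one antibody.

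What remains is whether the isotype measures how much this anti-CD3 conjugate sticks to vesicles lacking CD3. Matching subclass and concentration does not match charge, hydrophobicity or PE labelling. Such differences hardly matter on a T cell carrying tens of thousands of CD3 molecules. A submicron vesicle has hundreds of times less surface or smaller still, so a true signal may lie near the detection limit, where a twofold difference in nonspecific binding could account for the whole result.

None of the controls tests this. The buffer tube contains no membrane to stick to, Triton destroys vesicles however the antibody is attached, and a reagent difference would repeat in all four donors. CD3 on the parent cells makes its presence plausible, but does not guarantee detectable amounts on shed membrane.

The deciding control is the same anti-CD3 and isotype staining of CD3-negative microparticles, for example from purified B cells, prepared identically and matched for particle concentration and size. Only a shift clearly exceeding theirs would justify a plus sign.

Enter "CD3: not established (2.2 times isotype, four donors; specificity unconfirmed)". Confidence is high that these data cannot support a positive entry, while actual presence or absence remains open.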